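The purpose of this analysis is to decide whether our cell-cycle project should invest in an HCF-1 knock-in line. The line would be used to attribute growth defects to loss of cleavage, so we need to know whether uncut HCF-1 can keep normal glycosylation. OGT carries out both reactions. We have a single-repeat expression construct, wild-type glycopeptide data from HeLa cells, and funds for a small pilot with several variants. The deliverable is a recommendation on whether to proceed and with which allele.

Most people would first change the cleavage glutamate to glutamine and compare that variant with wild type. However, the altered repeat still docks OGT and binds it more tightly, and upstream glycosylation drops, probably through sequestration. We could wrongly conclude that the two reactions are inseparable, or build a line whose defects come from trapped enzyme. Our lead candidate will therefore block docking.

1. We will replace repeat threonines 17, 19, 21 and 22 with alanine and preserve glutamate 10. A complete repeat deletion will provide confirmation, while E10Q will serve solely as a trapping comparator.
2. Peptide coverage will be reviewed before synthesis. Any lysines needed for digestion will go into all constructs and be checked for effects on cleavage and total glycosylation.
3. Immunoblots will establish that each variant is uncut. Binding assays will contain UDP-GlcNAc, because E10Q's stronger binding is masked with UDP or without cofactor. We will also check that our upstream region recruits OGT unaided.
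4. Wild-type precursor, wild-type product and each variant will undergo LC-MS/MS separately, from independent transfections. For one shared upstream peptide, each glycoform's fraction will equal its signal divided by the sum of all glycosylated and unmodified signals.
5. If the docking mutant and deletion resemble both wild-type species, we will recommend advancing the docking allele. A reduction unique to E10Q will be classed as a mutation artifact and will not count against the project.
6. If the docking mutant and deletion both shift, we will defer the line, since lost cleavage and lost recruitment would both remain possible explanations.

Support for this design comes from sparsely replicated work on overexpressed fragments, and sequestration inside cells is inferred. Our replicate spread will therefore determine what counts as a change. Full-length HCF-1 has several repeats, so we will repeat the cleavage and glycosylation checks with all of them altered before editing begins.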